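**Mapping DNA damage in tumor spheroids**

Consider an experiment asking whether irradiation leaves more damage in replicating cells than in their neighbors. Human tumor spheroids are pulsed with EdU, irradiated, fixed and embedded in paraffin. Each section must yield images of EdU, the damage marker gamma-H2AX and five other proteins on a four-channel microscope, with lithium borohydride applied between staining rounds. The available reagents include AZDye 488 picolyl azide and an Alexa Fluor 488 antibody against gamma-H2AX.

Schedule every green antibody before the click. Borohydride inactivates Alexa Fluor 488 on antibodies, whereas EdU bearing AZDye 488 should be expected to outlast repeated exposures. Detecting EdU first would add its fluorescence to the gamma-H2AX image and make replicating cells seem damaged regardless of their condition.

1. Stain and record gamma-H2AX.
2. Apply lithium borohydride at 1 mg/mL for 15 minutes, then reimage to establish that the signal has cleared. This does not compromise subsequent EdU detection.
3. Incubate for 30 minutes in PBS containing 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid, then wash and record EdU.
4. Assign all further antibodies to well-separated channels.

This precaution rests on qualitative observations in mouse paraffin sections, and neither the mechanism nor the surviving fraction is established. To measure that fraction in spheroids, image a clicked section before and after bleaching with matched settings, and calculate (post-bleach intensity − background) / (pre-bleach intensity − background). Any substitute azide dye needs the same test.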